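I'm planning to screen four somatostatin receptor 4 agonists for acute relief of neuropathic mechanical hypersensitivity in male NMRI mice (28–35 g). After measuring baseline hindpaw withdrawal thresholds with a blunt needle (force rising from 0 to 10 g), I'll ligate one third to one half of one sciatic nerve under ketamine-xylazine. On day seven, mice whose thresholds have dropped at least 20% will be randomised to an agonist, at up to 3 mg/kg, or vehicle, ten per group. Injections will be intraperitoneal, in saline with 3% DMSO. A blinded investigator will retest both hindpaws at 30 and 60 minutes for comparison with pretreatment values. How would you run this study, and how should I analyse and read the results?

At 10 mL/kg, your 30 g mouse receives 0.3 mL, and the top dose requires 0.3 mg/mL. That is modest, though you should check that each compound stays dissolved. The DMSO dose is roughly 0.33 g/kg, unlikely to cause appreciable analgesia and matched by vehicle. Ketamine and xylazine clear over hours, so neither will sedate on day seven.

The 10 g ceiling could compress responses, but if baselines are roughly 8–9 g and injury lowers them to 5–6 g, full reversal fits within range. Selecting for a 20% drop will produce some rebound through regression to the mean, which your randomised vehicle group will share. Sedation could also raise thresholds, but should affect both paws. Because the uninjured paw sits near the ceiling, I would confirm hits with a rotarod or open-field test.

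I would run it as planned. Habituate the mice, keep the force ramp constant, average about three readings per paw, and stagger injections to keep timing accurate. Operate on roughly 60–70 mice to obtain 50 qualifiers for one dose per compound. Testing at 30 and 60 minutes suits typical intraperitoneal absorption of small molecules.

Analyse injured-paw thresholds in a mixed model with treatment, time and their interaction, using the day-seven pretreatment value as a covariate and Dunnett comparisons against vehicle. Report percentage reversal as 100 × (post-dose − pretreatment)/(presurgery − pretreatment). Recovery beyond vehicle, with unchanged contralateral thresholds and movement, indicates acute relief of hypersensitivity. Attributing it to receptor 4 needs knockout or antagonist confirmation, while a negative applies only to the doses and times tested.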